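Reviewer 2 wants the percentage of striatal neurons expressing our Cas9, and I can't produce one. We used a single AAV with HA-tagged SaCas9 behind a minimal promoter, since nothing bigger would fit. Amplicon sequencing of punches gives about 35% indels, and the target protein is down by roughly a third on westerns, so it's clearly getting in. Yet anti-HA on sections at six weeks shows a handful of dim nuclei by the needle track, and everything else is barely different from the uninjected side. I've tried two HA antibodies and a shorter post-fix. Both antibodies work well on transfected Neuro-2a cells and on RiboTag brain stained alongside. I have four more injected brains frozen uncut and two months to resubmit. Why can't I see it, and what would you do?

Your Cas9 is most likely below the detection limit of ordinary immunostaining. A minimal promoter makes little protein, and indels accumulate permanently even at low expression. RiboTag and transfected cells carry far more HA. Expression may also have declined by six weeks.

I would switch to detecting the RNA:

1. Order RNAscope probes for SaCas9 and Rbfox3 now. Cut one brain at 12 to 16 µm, using the protocol that matches how it was frozen.
2. Pilot with the kit controls, the uninjected side and an RNase-treated section. Probes can bind AAV DNA, so nuclear dots alone do not establish expression.
3. Fix a cytoplasmic dot cutoff from those controls, then count several hundred neurons across spaced sections in each of the four brains. Report percentages per animal within a defined region, along with the spread.
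4. Try anti-HA with tyramide amplification on adjacent sections, as supporting evidence.

If the RNA is also too faint, sort NeuN-positive nuclei and sequence the target, reserving unfixed tissue beforehand if you have it. That measures editing in neurons, which is probably the reviewer's real concern.

Your 35% indels already imply that roughly 35 to 70% of cells in the punch were edited, depending on whether both alleles or one were hit. Include that, making clear that it counts glia too.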